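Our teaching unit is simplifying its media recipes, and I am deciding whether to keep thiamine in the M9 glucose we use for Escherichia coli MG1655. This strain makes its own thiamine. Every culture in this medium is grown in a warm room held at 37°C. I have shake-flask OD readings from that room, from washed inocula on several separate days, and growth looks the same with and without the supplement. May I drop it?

Yes, provided the fitted rates agree as well as the curves appear to. A null result at the growth optimum becomes a problem when someone extends it to other temperatures, because a bacterium that makes a vitamin may benefit from a supply only away from that optimum. The evidence for this is mixed between labs and need not carry over to thiamine. However, all your cultures grow at 37°C, and that is where you measured them. Your comparison already answers your question.

Finish the analysis in the ordinary way. Subtract the medium blank, plot ln(OD) against time, and fit the straight exponential section for each flask. Convert each slope to a doubling time using ln2/slope. Calculate the difference between treatments for each day, then the mean difference and its confidence interval. If that interval excludes any slowdown large enough to disrupt a class, leave the thiamine out.

Note on the recipe that it was checked for MG1655 in M9 glucose at 37°C. Should the strain or temperature ever change, repeat the comparison yourself under the new conditions.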